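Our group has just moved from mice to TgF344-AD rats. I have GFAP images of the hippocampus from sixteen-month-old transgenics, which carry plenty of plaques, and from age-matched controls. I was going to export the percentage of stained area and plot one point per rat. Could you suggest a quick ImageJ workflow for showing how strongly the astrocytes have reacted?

GFAP can build up around plaques while fading between them, so a rat with focal gliosis may score below controls overall. Threshold every calibrated image identically, then size-filter that mask with Analyze Particles to retain clusters. Start at 1400 µm², a mouse value, and tune it to reject most lone astrocytes before comparing groups. Plot both total and retained area as percentages of each subregion, since they may move oppositely. Findings vary between labs and may not transfer to rats, so check overlays and try neighboring cutoffs.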